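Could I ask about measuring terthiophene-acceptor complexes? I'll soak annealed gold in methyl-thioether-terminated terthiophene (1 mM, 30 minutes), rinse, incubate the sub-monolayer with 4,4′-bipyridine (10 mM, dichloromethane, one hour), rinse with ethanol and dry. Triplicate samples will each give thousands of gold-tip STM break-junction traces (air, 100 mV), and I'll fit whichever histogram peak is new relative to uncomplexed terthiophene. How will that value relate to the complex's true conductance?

Let's draw the two surfaces side by side. Our reference has terthiophene on gold, with bare patches. Our sample has the same, followed by an hour in 10 mM bipyridine. Assigning the new peak to a complex assumes that complexation is the only way this extra step can create a junction.

But 4,4′-bipyridine has a gold-binding nitrogen at each end and is itself a standard break-junction molecule. We are offering it vacant gold at ten times the terthiophene concentration for twice as long, in a solvent that can also remove weakly bound thioether. The ethanol rinse will remove the excess, but we cannot count on it clearing the adsorbed molecules, and modest coverage is enough to build a peak over thousands of traces. Bipyridine gives two characteristic features, roughly between 10⁻⁴ and 10⁻³ G₀, where we might also look for a terthiophene complex. Our reference never saw bipyridine, so that signal cannot cancel.

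Now we ask how much complex would compete with it. Neutral bipyridine is a poor electron acceptor, unlike its quaternised viologen relatives or TCNE. Any association with terthiophene should be weak, and rinsing removes the free bipyridine that would sustain it. We should therefore expect much more bipyridine bound to gold than to terthiophene. All three samples could agree closely while reporting the wrong species.

So our new peak will most likely be the conductance of gold–bipyridine–gold junctions, with no defined relation to the complex's conductance and no correction that recovers it. We should put bare gold through the same bipyridine incubation and rinse, then compare both peak positions and plateau lengths, since bipyridine, at about 0.7 nm, is much shorter than the terthiophene. To measure a real complex, we would choose a stronger acceptor, confirm a charge-transfer band spectroscopically, and check that the acceptor alone gives no matching peak.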